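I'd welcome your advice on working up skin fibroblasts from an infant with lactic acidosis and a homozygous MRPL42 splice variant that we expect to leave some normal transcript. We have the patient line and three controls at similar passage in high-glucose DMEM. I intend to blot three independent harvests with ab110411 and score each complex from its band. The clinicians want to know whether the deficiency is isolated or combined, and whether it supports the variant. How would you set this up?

Keep the cocktail, but add a COX4 blot and complex IV enzyme activity from your first harvest. In skin fibroblasts with partial MRPL42 loss grown as yours are, complex IV is deficient while MT-CO2, the cocktail's only marker for it, looks normal. You would see NDUFB8 fall, report an isolated complex I defect, and give the clinicians a false reason to doubt the variant.

Here is how I would proceed.

1. Split every harvest, patient and control, into a portion for lysate and a portion for the enzyme assay.
2. Run a dilution series to find loads and exposures at which your bands respond linearly.
3. Probe each lysate with the cocktail and with an antibody to nuclear-encoded COX4, which shows the deficit in these cells. COX4 and NDUFB8 sit close together, so use duplicate membranes or distinct detection channels.
4. Divide each band's signal by the total protein in its lane. If your lab normally uses COX4 as a loading control, drop that practice here, because COX4 is itself reduced.
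5. Divide the patient value by the mean control value for MT-CO2 and for COX4. Preserved MT-CO2 beside reduced COX4 tells you that the cocktail is overlooking a loss.
6. Compare complex IV activity between patient and controls. Give this priority, since even COX4 is a single subunit and cannot show that the enzyme works.

The clinicians may ask how a mitoribosome product can look normal. Residual translation might sustain a long-lived protein, or a saturated or cross-reacting band might hide a real fall, but the reason isn't settled and your plan is the same either way.

Don't let a normal MT-CO2 band suggest a mild defect in any interim update. If COX4 and activity are down along with NDUFB8, report a combined deficiency consistent with a mitoribosome disorder.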